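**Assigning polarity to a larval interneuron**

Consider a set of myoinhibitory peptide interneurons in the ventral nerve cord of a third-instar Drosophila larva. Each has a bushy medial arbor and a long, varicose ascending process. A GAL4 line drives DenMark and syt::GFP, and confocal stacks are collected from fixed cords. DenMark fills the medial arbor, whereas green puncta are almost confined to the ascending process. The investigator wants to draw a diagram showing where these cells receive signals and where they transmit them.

Add nsyb::GFP and a peptide immunostain before labeling the medial arbor as input only. Peptidergic neurons may also release a classical transmitter from small clear vesicles, which often lie apart from the dense-core vesicles that hold peptide. Because syt::GFP can largely follow the dense-core pool, it may shine on the ascending process and still miss medial synapses. The bright process is therefore no control for the dark arbor.

First, trace single-cell clones with a membrane marker, since one cell's axon crossing another's dendrite can resemble a mixed branch.

Second, compare both vesicle reporters, peptide and a dendritic marker region by region. Dscam17.1::GFP can replace DenMark, but GFP::shal2 may miss fine branches.

Third, judge input, synaptic output and peptide release independently.

| Pattern | Likely meaning |
|---|---|
| Dendritic marker and nsyb::GFP, no peptide | Input and synaptic output, even without syt::GFP |
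| All markers | Mixed branch that also releases peptide |
| Peptide-rich varicosities, no dendritic marker | Peptide output, often non-synaptic |
| Dendritic marker alone, both vesicle reporters tested | Input |
| Faint, continuous label in a primary neurite | Transport |

Fourth, settle doubtful regions by serial-section immunogold electron microscopy. Require clustered clear vesicles or a dense bar facing a postsynaptic thickening, as typical T-bars may be scarce. Sample between varicosities too, or a sizable minority of synapses may be missed. If the antibody fails, express a peptide with a proven antibody whose native projections can be told apart. To capture exocytosis, incubate in 0.4% tannic acid for 30 minutes before fixation. Peptide labeling overlooks many profiles, so a few identified outputs establish their existence without measuring their share.

These reporter preferences are inferred from staining in a single cell class. Some peptidergic neurons are well polarized, and the comparison must decide each case.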